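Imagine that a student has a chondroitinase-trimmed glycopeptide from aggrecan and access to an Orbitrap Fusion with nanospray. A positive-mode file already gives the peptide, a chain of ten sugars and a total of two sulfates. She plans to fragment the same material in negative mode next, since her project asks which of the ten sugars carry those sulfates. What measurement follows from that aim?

Most people would try negative-mode fragmentation, and here that is sensible. A precursor's mass is a sum:

M = peptide + sugars + 79.9568 × sulfate count.

When only the peptide and total are wanted, this sum and positive-mode HCD can make a second polarity unnecessary. Her question concerns positions, however, and moving a sulfate between sugars leaves M unchanged. Positions must therefore come from fragments that retain sulfate, which positive-mode HCD extensively removes. She should try negative-mode fragmentation as planned and keep the positive run for the peptide identification.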